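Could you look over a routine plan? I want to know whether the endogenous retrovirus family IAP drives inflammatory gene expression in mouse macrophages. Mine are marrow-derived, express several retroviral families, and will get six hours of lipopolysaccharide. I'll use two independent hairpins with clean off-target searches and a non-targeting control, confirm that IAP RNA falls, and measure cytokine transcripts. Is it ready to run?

You're verifying that the intended target moves, but leaving its neighbours unobserved. A treatment's net effect includes every route that it disturbs, whatever its label says. Fucoidan, used to block a particle-uptake receptor, can also increase uptake of bare particles for unknown reasons, making the receptor look unimportant.

Your error would probably run the other way. Other retroviral families may also promote inflammation, so losing them along with IAP would inflate its apparent role.

In human monocytic cells, knocking down one family can lower distant ones that the hairpins don't match, possibly by weakening interferon or NF-κB drive on their promoters. In mice that's only a suspicion, but add a check before starting. Agreement between your hairpins won't settle it, since both would trigger any feedback. Choose about five families that your macrophages express or induce, ignoring similarity to IAP. Assay them on the first validation plate, for each hairpin, with and without lipopolysaccharide, including no-reverse-transcriptase controls. If they drop, describe the phenotype as following the reduction of several families.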